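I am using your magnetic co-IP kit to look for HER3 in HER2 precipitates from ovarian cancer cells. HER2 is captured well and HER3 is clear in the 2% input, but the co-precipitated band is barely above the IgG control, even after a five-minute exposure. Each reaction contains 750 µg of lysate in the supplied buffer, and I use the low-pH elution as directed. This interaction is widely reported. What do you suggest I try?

Most likely, little HER2 is stably paired with HER3 at lysis. Serum-starve overnight, then add 50 ng/ml heregulin-β1 for ten minutes to drive dimerization.

The dimer can also separate in detergent. Crosslink PBS-washed cells with 1–2 mM DTSSP for 30–60 minutes on ice, quench with 20 mM Tris, and limit bead washes to three brief, cold ones. Reducing sample buffer cleaves the crosslinker. Comparing untreated, stimulated, and stimulated plus crosslinked cells, with IgG controls, will distinguish these causes.

If all remain weak, your antibody may compete with HER3, so try one against HER2's C-terminus or precipitate HER3 instead. Less likely, your blotting antibody may miss a differently modified pool of bound HER3 despite the clear input, so reprobe with one against a distant HER3 epitope. Proximity ligation is the fallback.

Good HER2 recovery suggests elution is working, and longer exposures will only raise the background along with your band.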